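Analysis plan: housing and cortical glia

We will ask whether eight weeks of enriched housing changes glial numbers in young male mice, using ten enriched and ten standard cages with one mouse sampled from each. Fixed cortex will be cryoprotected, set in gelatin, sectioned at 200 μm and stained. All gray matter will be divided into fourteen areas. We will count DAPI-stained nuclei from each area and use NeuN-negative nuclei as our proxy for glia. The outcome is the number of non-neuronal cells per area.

Comparing regional counts alone would leave a substantial discrepancy unseen. With this preparation, their sum falls about a quarter to a third below the count for the opposite cortex dissected whole, even without washing the nuclei. Tissue may be lost in handling, or the whole dissection may include tissue that the areas omit. Those possibilities call for different treatment, so we will proceed as follows.

1. In every mouse, one hemisphere will remain unsectioned and its cortex will be counted whole. Both sides will follow the same outer boundaries and the same rule for white matter.

2. Pieces from the sectioned side will be pooled by area. Each pool will be homogenized in a 1 ml glass homogenizer, in a total of 500 μl of dissociation solution containing DAPI, and sampled directly for total nuclei without washes. White matter and trimmings will be saved.

3. For a few pairs drawn from both housing groups, we will separately count the white matter and trimmings lying within the intact side's outline and add them to the regional sum.

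4. If there was no gap, counts will stand. If the additions close it, we will correct only for missed gray matter, because scaling to the whole total would then inflate the areas.

5. If a consistent gap persists, our first choice will be to calculate, for each mouse, F = total cells on the intact side / summed cells from matching sectioned tissue. We will multiply its regional non-neuronal counts by F before taking group means. This adjustment lacks independent validation and treats the hemispheres as symmetric and all areas and cell types as equally affected, so it cannot repair a selective loss of glia.

6. We will compare the housing groups area by area, with the mouse as the unit, and publish the raw counts and any individual factors beside the final estimates.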